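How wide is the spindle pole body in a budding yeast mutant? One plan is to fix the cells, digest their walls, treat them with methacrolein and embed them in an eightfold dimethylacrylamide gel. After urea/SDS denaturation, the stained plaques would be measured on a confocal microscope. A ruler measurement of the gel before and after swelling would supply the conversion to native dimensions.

Let a structure of native width d expand by a factor L, while the gel expands by G. Its image measures dL, so the reported width is dL/G. This equals d only when L equals G, which a ruler cannot establish.

The two factors can differ considerably. For centrioles in certain cultured human cells, using 12% dimethylacrylamide and urea/SDS, L peaks after 7–10 minutes of separate methacrolein anchoring. It is about 15% lower at 20 minutes and a third lower at 3 hours. Whether yeast plaques respond similarly has to be checked.

Solving for L/G requires a known d. Use wild-type plaques with a width known from electron microscopy, matching ploidy, cell cycle stage and the labeled layer. Measure about 20, divide by G, and then divide by the known width. A ratio near one supports the scale. If briefly anchored cells miss it, review denaturation and gel composition, which also affect size.

Start the yeast at 8 minutes in 0.1% (v/v) methacrolein at 37 °C, and size the mutant once the wild type passes.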